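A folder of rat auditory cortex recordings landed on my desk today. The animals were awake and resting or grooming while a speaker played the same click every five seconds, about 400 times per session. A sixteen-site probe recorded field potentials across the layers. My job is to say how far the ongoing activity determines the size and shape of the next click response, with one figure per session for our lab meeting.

My first instinct is to use onset voltage and the standard ratio of 1–5 Hz to 1–50 Hz power. But that numerator was chosen for anesthesia, and waking states differ at higher frequencies too. In awake mouse barrel cortex, one should expect it to forfeit roughly a third of what these two predictors can explain. Evidence for rat auditory cortex is thin, so I need to fit the band and check the benefit here.

First I will set aside 30% of each session's clicks and pick the site nearest layer 4. The other fifteen can wait, since extra channels are unlikely to help as much as a better band.

My target will be two principal components of the first 25 ms of the response, with onset voltage removed. I should confirm that this window covers the early click response. My level predictor will be the mean of the last 10 ms before the click minus the mean from 1000 to 200 ms before it. No filter may carry poststimulus signal backward.

Next comes the important part. From the two seconds before each click, I will divide power between a and b Hz by power between 1 and 50 Hz. I will try a at 1, 2 and 4, and sweep b from 5 through 40. Barrel cortex tends to favor upper edges in the twenties, so stopping at 10 would be premature.

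For each candidate, a support vector machine will assign component weights to quintiles from level and ratio, with quintile means serving as predictions. Five-fold cross-validation inside the training set will choose the winner.

Finally, I will score the winner and 1–5 Hz on the untouched clicks, using one minus summed squared error over summed squared deviation from the mean response. I want a gain above two bootstrap standard errors and no predictive power after shuffling. Each session's figure will carry its band.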